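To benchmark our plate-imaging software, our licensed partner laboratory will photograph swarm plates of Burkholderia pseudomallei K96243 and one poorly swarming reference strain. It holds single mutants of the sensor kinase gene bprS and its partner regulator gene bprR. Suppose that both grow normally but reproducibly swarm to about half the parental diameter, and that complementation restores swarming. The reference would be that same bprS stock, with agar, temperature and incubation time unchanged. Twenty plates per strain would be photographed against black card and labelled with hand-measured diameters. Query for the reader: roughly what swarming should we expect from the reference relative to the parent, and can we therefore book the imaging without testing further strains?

The forecast depends on whether the proposed reference differs in any relevant way from the strain already measured. It is the same bprS stock, on the same agar, at the same temperature and for the same incubation time. Sensor kinases and their partner regulators can interact in ways that make a double mutant hard to predict from the single mutants, but no such extrapolation is involved here. The existing measurements apply directly.

A smaller swarm could reflect slow growth or an unrelated mutation. Normal growth argues against the first, and restoration by complementation argues against the second. Neither would in any case disqualify a reference whose only job is to produce reliably smaller swarms. The matching bprR phenotype supports the biological interpretation, but photographing that strain would add little to the benchmark, since it covers the same diameters.

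Swarming is sensitive to surface moisture and plate batch, so absolute diameters may shift between sessions. However, the difference is already reproducible under these conditions, and halving the diameter leaves roughly a quarter of the area for a circular swarm. Twenty plates per strain should comfortably capture that contrast along with ordinary variation. Each photograph also carries its own hand measurement, so a plate that swarms unusually far remains a valid test image.

Faint or irregular edges could produce disagreement between the software and the person measuring. Black card is a sensible background for pale growth, and the remaining disagreement is part of what the benchmark should quantify. Screening more strains would consume containment laboratory time without resolving it.

Expect the reference to swarm to about half the parental diameter. Confidence is high, because this repeats an established result with the same stock and conditions. Book the imaging as planned, with twenty plates per strain and no further strain testing.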